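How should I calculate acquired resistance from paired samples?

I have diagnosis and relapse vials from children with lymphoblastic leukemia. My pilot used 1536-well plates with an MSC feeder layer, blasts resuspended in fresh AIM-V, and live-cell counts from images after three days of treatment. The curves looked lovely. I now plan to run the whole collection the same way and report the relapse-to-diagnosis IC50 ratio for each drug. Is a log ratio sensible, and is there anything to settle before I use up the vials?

A log ratio is fine, but change the medium you suspend the blasts in. Primary leukemia cells in fresh serum-free medium sometimes make MSC detach. Holes can appear within a day and turn into dense clumps whose cells cannot be counted. If that happens to one member of a pair, you can get convincing but false resistance. Your pilot does not rule it out, because even vials from the same child can differ.

Use MSC-conditioned medium throughout. Calling thawing day "day 0", the schedule is as follows.

On about day −6, start extra dishes of MSC in growth medium. On day −3, when they are roughly 70% confluent, rinse them with PBS and put them in AIM-V.

On day −1, plate washed MSC directly in fresh AIM-V, at 900 cells in 4 µL per well. Adjust cell numbers if needed to get a continuous layer with separable nuclei.

On day 0, harvest the three-day-old medium from the extra dishes and spin out any floating MSC. Use the supernatant right away, undiluted, to bring the blasts to 2.5 million per mL. Gently dispense 2 µL on top of the existing 4 µL. Each well now holds 5,000 blasts in one third conditioned medium.

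On day 1, look for holes and clumps in the cocultures, then dose in minimal volume. MSC-only wells will not reveal the problem.

On day 4, image and inspect again, checking vehicle wells for depleted MSC and erratic replicates. Rerun any screen with strong detachment, and calculate log2(relapse IC50 / diagnosis IC50) only when both screens pass.

Keep spare vials, because this does not prevent every failure, and the supporting evidence is modest and limited to one feeder line. First try several plentiful samples in both media. Viability may dip slightly on day 1 with conditioning, but where both layers survive, final viability and IC50s should match as closely as ordinary repeats.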